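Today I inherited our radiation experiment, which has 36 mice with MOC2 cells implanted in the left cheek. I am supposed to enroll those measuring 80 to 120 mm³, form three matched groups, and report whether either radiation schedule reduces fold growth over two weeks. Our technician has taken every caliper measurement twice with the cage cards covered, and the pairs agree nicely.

What does that agreement tell me? It shows that she squeezes the same tissue each time. Early tumors are buried in muscle, and a reading in this window could come from a mouse with virtually no tumor. My groups could look matched while carrying quite different burdens, and padded baselines would flatten every growth ratio.

So I need cone-beam CT before I assign anyone. I will have each head automatically registered to its reflection, subtract the right side from the left, and look over the overlays. Since this approach has little independent validation, I will include tumor-free mice, coded and measured both ways, and rescan several animals after repositioning.

Mice clearly above the imaging floor will be sorted by volume and randomized in threes. I must rethink the entry size, because 100 mm³ on CT may arrive considerably later. Fold growth will require scans at both ends and a baseline well above rescan error.

If I cannot book the scanner, I will randomize everyone on a set day, drop fold growth, and compare final volumes.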